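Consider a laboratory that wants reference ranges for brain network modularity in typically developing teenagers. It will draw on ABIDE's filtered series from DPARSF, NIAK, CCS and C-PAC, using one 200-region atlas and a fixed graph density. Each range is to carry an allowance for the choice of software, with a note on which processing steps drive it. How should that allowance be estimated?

An allowance of this kind assumes that products prepared elsewhere meet a common stated specification. If one does not, the spread among them includes a departure from specification, which is then published as ordinary variation between methods.

The specification here includes band-pass filtering. Three of the pipelines meet it, but ABIDE's filtered NIAK series are copies of the unfiltered series in every value. The cause is unknown, and it does not follow that NIAK always skips the step. Because omitting the filter slightly blurs networks, it may lower modularity and widen the allowance. The accompanying note would then blame steps such as smoothing for the extra width.

The laboratory should establish the processing from the data. It obtains both variants for each teenager and pipeline, and calculates their maximum absolute difference, with zero marking an option that had no effect. It then inspects spectra at each site's repetition time. Strong attenuation above 0.1 Hz is the evidence to seek, since weak low frequencies can reflect drift removal alone.

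Finally, it applies one 0.01–0.1 Hz filter to all the unfiltered series and recalculates modularity. The within-subject spread that survives supplies the allowance. Its change from the original spread is reported separately as the mismatch's contribution, and other steps are named as causes only after being varied individually.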